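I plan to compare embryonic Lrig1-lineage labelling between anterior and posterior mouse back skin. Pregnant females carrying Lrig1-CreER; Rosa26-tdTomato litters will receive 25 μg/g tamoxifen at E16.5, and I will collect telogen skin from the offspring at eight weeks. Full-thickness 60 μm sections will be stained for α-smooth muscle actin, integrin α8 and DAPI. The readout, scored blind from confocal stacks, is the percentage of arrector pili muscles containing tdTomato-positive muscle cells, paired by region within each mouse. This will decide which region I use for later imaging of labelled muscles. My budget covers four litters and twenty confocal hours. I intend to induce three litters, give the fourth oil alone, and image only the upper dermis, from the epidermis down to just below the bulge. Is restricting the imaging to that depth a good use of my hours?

Each arrector pili runs from the bulge up towards the epidermis, so my window should contain the whole structure I am scoring. Below it lie mainly deep dermis, fat and the striated panniculus, and label there would enter neither my numerator nor my denominator. A fixed depth in microns could clip muscles in whichever region has thicker skin, but my boundary follows the bulge, and both regions will be in telogen.

Could I need the deeper tissue to identify the muscles? Vessels also carry smooth muscle actin, but an oblique bundle with integrin α8 and a bulge attachment should be recognisable without tracing vessels downwards. Labelled papillary fibroblasts lying against a muscle are a likelier source of false positives. Separating those depends on optical sectioning around the nuclei, which my stacks provide and extra depth would not improve.

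The hours look adequate, with little to spare. Three litters might give twenty pups, or about ten useful mice if half inherit CreER, plus three or so oil controls to show leak. With two regions each, that is around 26 samples at 45 minutes apiece. A 60 μm section at 1.5 μm steps takes forty planes, perhaps three or four minutes in four channels. Allowing for setup, I can expect about ten stacks per sample, and perhaps twenty to thirty muscles. Tiling down to the panniculus could roughly double the area scanned and halve that count.

With 25 muscles per region, counting error on one mouse's anterior versus posterior difference would be up to about fourteen percentage points, falling to four or five across ten mice. Real variation between animals will add to that, although pairing should absorb much of the variation in tamoxifen exposure. I would probably see a gap of fifteen to twenty points. I could miss a gap of five, but then either region would probably serve for the later imaging.

I am confident the restriction is a good use of the hours, and I will image from the epidermis to just below the bulge as planned.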